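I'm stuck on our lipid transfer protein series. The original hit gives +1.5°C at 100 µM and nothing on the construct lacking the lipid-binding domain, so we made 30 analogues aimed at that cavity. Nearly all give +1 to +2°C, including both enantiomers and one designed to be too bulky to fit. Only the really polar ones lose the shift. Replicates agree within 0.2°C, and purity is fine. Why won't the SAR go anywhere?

Your shift is probably reporting hydrophobicity rather than a specific fit in the cavity. Equal enantiomers, an active oversized analogue and inactive polar ones all point that way. The deletion doesn't rule this out, because it probably removed the protein's greasiest surface too. Even a detergent can give a 1 to 2°C shift that disappears with a domain.

The likeliest cause is nonspecific association or colloids, followed by interference with the dye, which can itself bind lipid cavities. It's also possible that a flexible cavity accepts almost anything greasy, or that copurified lipid is masking real affinity differences.

Pause synthesis and plot shift against calculated logD. Then take six compounds, including the hit, both enantiomers, the bulky one and a polar one. Check them by DLS at 100 µM and run dye-free melts before and after a hard spin, alongside an unrelated protein. Particles or activity lost on spinning indicate aggregation, shifts in the unrelated protein indicate stickiness, and a dye-dependent shift implicates the readout. Also run the detergent CHAPS at 100 µM on both constructs, matching DMSO. Detergent effects vary by protein and can raise or lower Tm, so check direction and size on yours. If it mimics your series, the melts can't establish a specific site.

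The deciding experiment is displacement of a fluorescent lipid, with natural ligand as the positive control and protein-free wells to catch probe sequestration. Test CHAPS here too, since detergent may occupy the cavity, and delipidate the protein if native MS shows it's already loaded.

If you get saturable competition below the solubility limit, rebuild the SAR on those affinities, favoring potency gained without added logD. Otherwise, retire the series and rescreen by displacement.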